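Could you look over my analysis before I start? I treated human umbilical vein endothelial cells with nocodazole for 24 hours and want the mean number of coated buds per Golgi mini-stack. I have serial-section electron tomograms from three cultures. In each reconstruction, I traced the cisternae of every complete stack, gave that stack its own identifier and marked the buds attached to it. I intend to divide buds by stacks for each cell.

Your identifiers come from cisternae traced in electron tomograms, so each one already represents a single stack. Your planned division is right.

The denominator needs more care when people count fluorescent spots. After nocodazole, stacks can remain in pairs that appear as one spot. If about half the spots are pairs, content per spot is roughly 1.5 times content per stack, and one must estimate stack numbers from length, at about 0.6 μm each. Reports of pairing vary between laboratories, and you can look through your reconstructions to see whether it occurs in your cells. Either way, two neighboring stacks receive two identifiers, so no length correction is needed.

Go ahead as follows:

1. Keep to the completely reconstructed stacks, using one definition of a coated bud throughout.
2. For each cell, add up their buds and divide by the number of those stacks, including any with no buds.
3. Average the cell values within each culture, and report the mean and spread across the three cultures.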